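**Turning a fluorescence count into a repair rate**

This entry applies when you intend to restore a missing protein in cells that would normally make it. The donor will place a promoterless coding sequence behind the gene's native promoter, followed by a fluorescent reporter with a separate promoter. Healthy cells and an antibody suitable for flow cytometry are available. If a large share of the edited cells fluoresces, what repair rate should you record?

Record none until you have stained for the protein. In patient T cells edited at SH2D1A, a donor of this kind with EFS-driven GFP makes roughly half the cells green yet fails to restore the gene's product, SAP. Whether other genes behave alike is unsettled, but if yours does, fluorescence would count failures as repairs.

Deliver the donor to deficient cells with and without nuclease, alongside healthy and unedited controls. After about five days, measure reporter and protein together.

- **The fractions match, require nuclease and show healthy protein levels per cell.** Keep the design and use the reporter count.
- **Fluorescence is similar without nuclease.** Suspect unintegrated donor and measure again later.
- **Fluorescence requires nuclease, but protein is low or absent.** Sort the fluorescent cells and quantify integration by digital PCR, with one primer outside the homology arm and one inside the coding sequence.

If correct junctions are rare, fix the targeting. If they are common, try removing the reporter's promoter and joining the two coding sequences through a P2A peptide, then stain again.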